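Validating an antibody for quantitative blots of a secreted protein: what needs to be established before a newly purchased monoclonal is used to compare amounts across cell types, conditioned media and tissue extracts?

You need to establish that the antibody is specific, that it detects the relevant forms of the protein equally, and that signal is proportional to amount in every sample type. I'd test these in order:

1. Confirm specificity with knockout or knockdown cells, using both lysate and medium, alongside a known positive. A band of the right size is not enough. Include unconditioned medium to reveal cross-reacting serum proteins, and a secondary-only blot for tissue, where endogenous IgG can appear near 50 and 25 kDa.

2. Find out which forms it sees. Secreted proteins are often cleaved or glycosylated differently between cell types, and a single epitope can be lost or masked. Check the epitope against your species and isoforms, and compare reduced, non-reduced and deglycosylated samples. Include neuraminidase beside a mock digest, since PNGase F leaves sialylated O-glycans intact and these can weaken detection, as with the ApoE monoclonal WUE-4. If deglycosylation increases total signal, make it routine or change antibody.

3. Define the linear range with five or six twofold dilutions of each sample type, starting around 40 µg for extracts and 20 µl for medium. Run a recombinant standard alongside, preferably made in mammalian cells, and work where the curves are parallel. Fluorescent detection makes this easier.

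4. Measure recovery by spiking each matrix before processing, aiming for roughly 80 to 120%. Low recovery usually calls for lighter loading or a different concentration method. Check the tissue pellet too, since secreted proteins can remain bound to extracellular matrix.

5. Choose the normalisation. Use a total protein stain for extracts, since housekeeping proteins vary between cell types, and express medium per cell number and collection time. Check LDH release for leakage, and perfuse tissues where possible if the protein circulates.

6. Test reproducibility on three separate days, aiming for variation below about 20%. Then fix the antibody lot and conditions, and freeze aliquots of a pooled reference for every gel.

If no knockout is feasible, agreement with an antibody against a different epitope is a reasonable substitute. If the matrices won't dilute in parallel, compare only within each sample type, or use targeted mass spectrometry.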